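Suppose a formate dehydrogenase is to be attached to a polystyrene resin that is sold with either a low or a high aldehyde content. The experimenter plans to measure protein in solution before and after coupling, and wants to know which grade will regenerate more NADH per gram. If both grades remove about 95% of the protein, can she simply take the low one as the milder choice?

Let U be the units offered, b the fraction bound, and r the fraction of activity that bound enzyme expresses. The solid's activity is A = U × b × r. Her protein readings give only b, so equal uptake leaves the ranking entirely to r. Fewer aldehydes need not raise r: for a lysine dehydrogenase on lignin, another hydrophobic carrier, sparse groups lower it drastically while b stays near one. She should therefore not assume that low is milder on polystyrene. She should offer both grades the same U, assay the washed resins, and take the one with the larger A/U.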